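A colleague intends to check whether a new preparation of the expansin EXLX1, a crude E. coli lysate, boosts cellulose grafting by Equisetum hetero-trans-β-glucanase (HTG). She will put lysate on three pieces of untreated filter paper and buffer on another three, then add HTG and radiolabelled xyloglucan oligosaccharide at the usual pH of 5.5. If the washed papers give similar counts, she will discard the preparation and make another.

This plan could send a perfectly good preparation down the sink. Although HTG is most active at pH 5.5, working EXLX1 adds no significant grafting there. The boost in vitro is largest at 4.5, with a moderate one between 6 and 6.8. The essential revision is to test across those values.

The control also needs changing. Lysate contains many things besides expansin, and a comparison with buffer would credit their effects to EXLX1.

She should begin by making empty-vector lysate in the same way as the expansin lysate. Using mock reactions that include lysate, she should adjust her succinate stocks to give final pH values of 4.5, 5.5, 6.0 and 6.8. She should then settle on an amount of HTG and a reaction time for which product accumulates linearly in every buffer.

Each pH needs three expansin papers and three control papers of 20 mg each, along with blanks containing inactivated HTG. An expansin paper gets 20 µL of phosphate-buffered saline carrying enough lysate to supply 0.4 µg EXLX1, and a control gets equivalent empty-vector lysate. Both then get 10 µL containing HTG, 1 kBq of the oligosaccharide, 0.1% bovine serum albumin and 0.45 M succinate.

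The reactions run at 22°C for up to 24 hours before she stops them with formic acid. Washing takes 12 hours in 6 M NaOH at 20°C followed by an hour at 100°C, and requires face protection and alkali-resistant containers. After a night in running water, the papers can be dried and counted.

She should subtract blanks and express each pH's result as both added counts and fold change, since low control counts can produce a flattering fold change. She should keep the preparation if it clearly beats empty-vector lysate away from 5.5, and remake it only if it fails across the series.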